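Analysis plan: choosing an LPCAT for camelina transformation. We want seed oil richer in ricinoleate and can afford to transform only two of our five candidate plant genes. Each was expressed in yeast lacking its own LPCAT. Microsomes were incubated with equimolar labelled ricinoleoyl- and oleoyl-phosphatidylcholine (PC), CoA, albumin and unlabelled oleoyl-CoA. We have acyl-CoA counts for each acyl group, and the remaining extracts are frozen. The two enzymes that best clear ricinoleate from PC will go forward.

Ranking by labelled acyl-CoA is customary, but here it could eliminate the best gene. Yeast thioesterases cleave ricinoleoyl-CoA about five times faster than oleoyl-CoA, and albumin shields essentially only the latter. Despite the unlabelled acyl-CoA, nearly all transferred ricinoleate becomes free acid in the chloroform phase.

We will therefore postpone selection until both products are counted. Free ricinoleic and oleic acids will be separated from the stored chloroform phases by thin-layer chromatography. Acyl-CoA counts must include the denatured albumin, which holds most of that product. For each acyl group, we will calculate:

Transfer = (acyl-CoA dpm + free acid dpm − empty-vector dpm in both pools) / specific radioactivity.

Because phospholipases also liberate fatty acids, we will repeat each reaction with the CoA scavenger dithionitrobenzoic acid in excess over free thiols. CoA-dependent release should fall to traces, and release that persists will not be credited to transfer.

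Genes will be ranked by total ricinoleate transfer, with the ricinoleate-to-oleate ratio breaking ties. Their effect on oil must still be tested in seeds.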